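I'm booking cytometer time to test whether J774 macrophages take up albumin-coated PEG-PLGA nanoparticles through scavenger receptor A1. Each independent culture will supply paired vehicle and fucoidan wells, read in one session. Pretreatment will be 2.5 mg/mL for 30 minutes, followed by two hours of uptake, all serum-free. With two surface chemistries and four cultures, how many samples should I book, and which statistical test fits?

Day-to-day instrument drift would worry most people, but pairing within a session handles that.

Your count depends on whether a treated-versus-untreated difference really isolates one target. If the treatment shifts something else that feeds the measurement, replication just makes the mixed answer more precise. The transport inhibitor S0859, for instance, can also shut down inhibitory receptors on neurons, and no number of vehicle controls will separate those actions.

Fucoidan may likewise do two things to your fluorescence. In serum-free RAW 264.7 cells it enhances uptake of uncoated polymersomes of differing chemistries, through an unknown mechanism. I can only suspect this in your system, but it could make a real receptor contribution look like zero.

Book enough to read the coated response against fucoidan's measured effect on bare particles. Two surfaces, bare and coated, with and without fucoidan, make eight samples per culture. Add cell-only backgrounds for both treatments, giving ten per culture and forty overall. For each surface, test the interaction between coating and fucoidan on log background-corrected fluorescence, with culture as a block. Show both treatment ratios, so that a flat coated response beside a rising bare one is visible as possible blockade.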